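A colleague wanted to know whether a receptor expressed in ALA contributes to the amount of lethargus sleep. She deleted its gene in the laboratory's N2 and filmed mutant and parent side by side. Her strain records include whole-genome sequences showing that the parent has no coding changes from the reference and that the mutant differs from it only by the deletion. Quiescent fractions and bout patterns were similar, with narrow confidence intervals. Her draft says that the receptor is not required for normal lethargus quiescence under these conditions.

Review: Normal totals can mislead when a mutant brings other variants with it. The stock-center ceh-17(np1) strain, for example, carries fln-2(ot611) and shows its quiescence deficit only after outcrossing. Here, the sequences already establish that the parent is sound and that the deletion is the only difference between the strains. There is no stray suppressor to cross away, so the direct comparison tests the gene. She should report the difference in quiescent fraction with its confidence interval, using animals as replicates, and keep her conclusion as written.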